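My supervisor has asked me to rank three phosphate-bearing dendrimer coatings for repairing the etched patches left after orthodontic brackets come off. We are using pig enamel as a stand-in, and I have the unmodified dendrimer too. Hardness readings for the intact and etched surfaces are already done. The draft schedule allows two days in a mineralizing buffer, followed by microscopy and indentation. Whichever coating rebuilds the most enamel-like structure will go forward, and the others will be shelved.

What worries me is that this schedule could shelve all three for the wrong reason. Getting plenty of mineral in two days invites a highly supersaturated buffer. There, calcium phosphate probably comes out of solution by itself and buries every surface in randomly oriented crystals, trace fluoride or not. I would have nothing to rank. I am going to ask for six days in artificial saliva, where slower deposition gives a template the chance to show itself.

My first job is to get the saliva's full formulation on record. The draft buffer can stay as a side arm.

My second is an enamel-free check of each medium, lasting one day at 37 °C. Settled solids or an upward drift in extinction at 405 nm would warn me of precipitation. A later downturn would not reassure me, as it can accompany crystallization. The remedy is less calcium, less phosphate or lower pH, followed by another check, because even halved mixtures can crystallize inside an hour.

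Third, I will pilot uncoated enamel and the unmodified dendrimer, and pick the medium that leaves them with little new mineral.

Fourth comes the real run, with daily exchanges and specimens pulled near day three and day six. I must not shorten it to match the minutes that reactions take in solution.

Fifth, I will section the specimens. A coating qualifies only if its crystals line up and connect with the enamel below, which an apatite diffraction peak cannot establish. I will rank the qualifiers by nanoindentation, using recovery = (treated − etched)/(sound − etched).

Disorder across the board would send me back to the medium, while thin, aligned growth only under the candidates would earn more time. The basis for all this is one group of related peptides in vitro, and saliva might help partly through inhibitors. For dendrimers, the side arm is my check.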